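Tissue clearing lets a microscopist see into an intact rice leaf. After brief fixation, however, it can leave fluorescent proteins dim or undetectable, perhaps because too little fixative entered. The finished specimen then shows fewer positive cells than the plant contained.

Chelator treatment accelerates cyanobacterial photosynthetic membranes by removing part of ATP synthase. It also dislodges their light-collecting antennae, masking much of the acceleration in weak light. In either case, a loss at the bench passes for a property of the organism.

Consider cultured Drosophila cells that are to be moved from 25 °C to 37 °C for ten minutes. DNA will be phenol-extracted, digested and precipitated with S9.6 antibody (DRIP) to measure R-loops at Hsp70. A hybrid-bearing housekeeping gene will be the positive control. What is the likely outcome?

Here too, detection follows harsh preparation, which favours whatever is most firmly held. Extraction corresponds to clearing or stripping, and new Hsp70 hybrids may be the casualty. A flat result could be mistaken for hybrid-free transcription.

In yeast, DRIP can detect constitutive hybrids yet miss heat-induced ones, probably through instability. Whether flies share the problem needs checking. Express tagged RNase H1, crosslink the cells before collection, and immunoprecipitate the tag in parallel with DRIP. Begin with the yeast conditions of 1% formaldehyde for 10 minutes at culture temperature. If DRIP is losing hybrids, only the crosslinked assay should show a clear rise at Hsp70, exceeding intergenic and heated empty-vector signals.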